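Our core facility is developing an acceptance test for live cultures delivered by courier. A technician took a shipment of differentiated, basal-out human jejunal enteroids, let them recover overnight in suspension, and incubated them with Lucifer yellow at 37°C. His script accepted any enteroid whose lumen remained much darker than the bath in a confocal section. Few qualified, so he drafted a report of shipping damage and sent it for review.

Most people would start by counting dark lumens, assuming that dye enters only through gaps between cells. In these cultures, however, apical pumps face inward and can fill a sealed lumen within about half an hour. BCRP is the likely carrier. His script may therefore be rejecting healthy material, and the report should wait for the following test.

First, stain an aliquot for actin or ZO-1 to establish that it is still basal-out. Keep a separate count of small, round, thin-walled structures, which may never have formed a mature barrier.

Next, expose shipped enteroids and an unshipped reference to 100 µM Lucifer yellow at 37°C. Try 30 minutes, adjusting to the plateau in a pilot. This pilot matters because the supporting data are slim and findings elsewhere are inconsistent. If reference lumens remain dark and fill only with EDTA, his exclusion test may be suitable after all.

Once they have loaded, image some 40 enteroids from each group repeatedly for 90 minutes in medium containing calcium and dye. Divide each lumen's intensity by that of the neighboring bath to obtain R. Express retention as R(t)/R(0), counting from the end of loading.

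Then supply EDTA in excess of all divalent cations and take a final image 30 minutes later. This is the decisive control, because a bright lumen that collapses toward R = 1 was being held by working junctions. Accept enteroids that load, retain and release, using a boundary drawn between the untreated and EDTA distributions. Failure to load does not prove damage, since weak transport can also explain it.

Before adopting the test, wash the dye from one sample's bath and track background-subtracted luminal intensity as a fraction of its initial level. This can reveal leaks that pumping offsets. Also load a sample with Ko143, which inhibits BCRP, to see whether filling depends on that pump.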